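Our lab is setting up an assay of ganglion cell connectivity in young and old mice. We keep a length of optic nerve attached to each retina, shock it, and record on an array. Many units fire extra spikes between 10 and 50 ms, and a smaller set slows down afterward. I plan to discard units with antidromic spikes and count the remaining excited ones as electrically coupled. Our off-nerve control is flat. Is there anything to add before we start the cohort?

Validate that count with a blocker first. Shocking the nerve may transiently raise excitability, which neither your exclusion rule nor your control addresses. An age difference in excitability could then masquerade as a difference in coupling.

1. In pilot retinas of both ages, take units above 1 Hz and deliver 100–200 shocks in the dark at intervals of 1–1.5 seconds.

2. Test the early increase and later slowing individually against the 320 ms baseline, using a trial bootstrap with Bonferroni correction.

3. Most importantly, record those units again in 100 µM meclofenamic acid. Lost slowing is your sign that the drug worked. Excitation that persists must not count as coupling.

4. In separate runs, use 100 µM picrotoxin plus 1 µM strychnine. Slowing sensitive to both treatments points to coupled inhibitory amacrine cells and makes a better feedback readout.

The expectation that excitation will persist comes from sparse salamander evidence, so let your pilot decide for mice. Persistence would make intrinsic excitability plausible without ruling out incomplete block, excitatory synapses or efferents.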